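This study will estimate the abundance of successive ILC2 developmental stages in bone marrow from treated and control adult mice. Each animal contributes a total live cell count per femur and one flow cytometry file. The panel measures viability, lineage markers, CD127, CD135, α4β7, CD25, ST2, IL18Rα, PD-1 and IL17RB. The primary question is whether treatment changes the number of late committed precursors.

The primary population will be defined as live, single Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells, gated in that order against fluorescence-minus-one controls.

No α4β7 threshold will be applied. Expression decreases with IL17RB acquisition and remains low as PD-1 disappears, so the conventional progenitor gate would substantially undercount the outcome. IL18Rα⁺ cells are selected because loss of this receptor follows ST2 expression and reflects maturation. ILC2s will be excluded by ST2, as a CD25 exclusion would leave some behind.

For each animal, cells per femur will equal target events divided by live singlet events, multiplied by the femur's live cell count. Groups will be compared with the mouse as the experimental unit. PD-1⁺ IL17RB⁻ progenitors and PD-1⁺ IL17RB⁺ early precursors will be secondary outcomes.

Quality control will include α4β7 overlays, which should show high signal in progenitors and low signal in late precursors. Because support for this staging is limited, counts will be reported as phenotypic, without assuming that every cell is committed. Gates will be revalidated if treatment causes inflammation.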